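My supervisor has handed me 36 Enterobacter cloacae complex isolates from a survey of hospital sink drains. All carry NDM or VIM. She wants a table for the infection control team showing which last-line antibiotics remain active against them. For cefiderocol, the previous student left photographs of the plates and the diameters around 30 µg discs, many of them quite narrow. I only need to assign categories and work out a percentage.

Before I assign anything, I need to ask whether a narrow zone really means resistance. These are Enterobacterales with metallo-β-lactamases, the group in which cefiderocol discs can badly overcall it. Checking only EUCAST's area of technical uncertainty (ATU) would not protect me, since false calls also occur beneath it. I could end up announcing a reservoir of resistance that is largely a product of our plates.

So every narrow or doubtful zone needs a broth minimum inhibitory concentration (MIC), and its row stays pending until then. Only susceptible zones beyond the ATU could stand alone. With just 36 isolates, I will revive the lot for microdilution.

The medium has to be iron-depleted, cation-adjusted Mueller-Hinton broth, because this antibiotic relies on the cell's iron scavenging to get in. A validated kit is an alternative, once I have read EUCAST's product warnings. Each well gets 5 × 10⁵ CFU/mL, followed by 18 ± 2 hours at 35 ± 1°C in air. Moving up the concentrations, I stop at the first well with a button of less than 1 mm or mere faint haze, or use the kit's own endpoint. I will confirm that the cutoff is still 2 mg/L, with anything above it resistant. My percentage is the susceptible count over 36, multiplied by 100, and the caption will name the method.

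I do not know how large the effect will be here. The evidence is sparse and chiefly concerns clinical NDM-producing Klebsiella, so rescaling the old results would be guesswork. My paired data can tell me, if I split them into zones over, within and under the ATU and say how I treated the middle set. Agreement should be at least 90% of all isolates. Disc-resistant calls among MIC-susceptible isolates should not exceed 3%, and I will give disc-susceptible calls among MIC-resistant isolates too. A few conflicting isolates should go to a reference laboratory. Drains may share clones, so I will keep my conclusions to this collection.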